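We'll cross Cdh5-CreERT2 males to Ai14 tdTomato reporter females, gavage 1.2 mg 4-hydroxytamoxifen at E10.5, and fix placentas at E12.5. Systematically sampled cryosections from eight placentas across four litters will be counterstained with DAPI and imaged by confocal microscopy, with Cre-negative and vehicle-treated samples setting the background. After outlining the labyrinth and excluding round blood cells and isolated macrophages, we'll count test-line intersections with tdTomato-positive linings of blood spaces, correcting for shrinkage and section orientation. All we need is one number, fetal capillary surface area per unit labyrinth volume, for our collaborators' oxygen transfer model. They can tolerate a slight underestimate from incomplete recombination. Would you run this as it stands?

The estimate depends on tdTomato marking most fetal capillaries and no other lining in the labyrinth. Maternal endothelium cannot contribute, because Cre comes from the father. Labelled blood cells and macrophages are excluded, and shrinkage and orientation are handled. The labyrinth grows considerably after E10.5, but new capillaries sprout from existing endothelium and inherit its label, so growth should add little to the accepted underestimate. Eight placentas from four litters are reasonable for a single mean.

That leaves the assumption that every positive lining is a fetal capillary. The labyrinth also contains maternal blood spaces, whose trophoblast lining comes from the conceptus and carries both alleles. Trophoblast in contact with maternal blood can adopt endothelial features, including Cdh5 expression. Outlining the labyrinth removes the invasive cells around the spiral arteries, but retains the trophoblast lining the sinusoids. Whether this driver recombines there at E10.5 has not been established in the plan.

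The controls cannot settle this, since such labelling would require both Cre and the drug, just like the intended signal. DAPI helps where a lumen contains nucleated fetal red cells, but empty profiles remain ambiguous. Because the maternal and fetal surfaces are of similar magnitude, labelling even a fifth of the maternal lining could inflate the result by roughly a fifth. Your collaborators have not allowed for an error in that direction.

I would therefore make one change before running it. Co-stain the sampled sections for MCT1, which marks the maternal-facing syncytial layer, and count only tdTomato-positive linings of lumens on the fetal side of that layer. The cross, dosing and sampling can stay as proposed.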